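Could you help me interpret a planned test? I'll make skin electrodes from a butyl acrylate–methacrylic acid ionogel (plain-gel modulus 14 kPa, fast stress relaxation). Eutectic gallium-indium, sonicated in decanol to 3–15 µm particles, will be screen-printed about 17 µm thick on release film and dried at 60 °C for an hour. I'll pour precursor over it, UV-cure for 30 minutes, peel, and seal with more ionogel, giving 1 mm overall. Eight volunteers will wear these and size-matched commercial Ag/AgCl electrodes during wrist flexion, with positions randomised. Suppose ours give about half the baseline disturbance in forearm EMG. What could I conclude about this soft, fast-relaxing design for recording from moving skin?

Your modulus and relaxation figures describe the plain gel, so I first wondered whether the metal changes them. The print is under 2% of the thickness and consists of liquid droplets with oxide skins only nanometres thick. It would need to behave as a continuous solid film to dominate the mechanics, whereas those skins rupture easily, including during peeling. Some local stiffening is possible, but the electrode should remain soft and fast-relaxing.

A quieter baseline could also mean that your electrodes pick up less of everything, since matching size does not match contact impedance. However, halving the signal would require an impedance comparable to the amplifier's input impedance, which is unlikely with a modern amplifier. Poor contact usually adds noise instead. Comparable EMG burst amplitudes in the same recordings would settle this.

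The comparator also differs in adhesion, electrolyte, mass and connector. Randomising positions does not cancel these, and they could account for a good share of a twofold difference. They are part of each electrode's design, though, so they limit the explanation without undermining the comparison.

With similar burst amplitudes, electrode spacing and lead fixation, you could conclude that your design records forearm EMG during wrist flexion with about half the baseline disturbance of this commercial electrode. That supports its use on moving skin and is consistent with a soft, relaxing gel maintaining contact. To claim that fast relaxation itself causes the improvement, you would need a slower-relaxing version with similar modulus and adhesion.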